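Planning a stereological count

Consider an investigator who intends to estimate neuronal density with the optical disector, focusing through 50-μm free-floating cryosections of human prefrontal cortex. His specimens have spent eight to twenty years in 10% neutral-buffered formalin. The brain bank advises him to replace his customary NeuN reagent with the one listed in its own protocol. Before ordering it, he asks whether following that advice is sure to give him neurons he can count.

An unstained neuron escapes even the best sampling design. With citrate retrieval and a 1:5,000 dilution, the rabbit monoclonal ab177487 leaves nearly all neurons invisible once fixation reaches five years, so the disector would return a falsely low density.

If the recommended replacement is mouse monoclonal Abcam ab104224, then yes, it shows abundant neurons in this preparation through twenty years. Stand tubes of sections in boiling water for 20 minutes in 10 mM sodium citrate with 0.05% Tween 20 (pH 6.0), then transfer them to ice. Give them 18 hours in antibody at 1:5,000 at room temperature. Follow with biotinylated anti-mouse IgG, avidin-biotin complex and a 10-minute glucose oxidase-nickel-DAB reaction.

Abundant labeling does not mean that every neuron is detected, because some fading remains. Experience also varies from one laboratory to another. He should therefore compare both antibodies on his longest-fixed specimens and a briefly fixed one, omitting the primary from control sections. If ab104224 reveals more neurons, he should count with it, in groups of similar fixation duration.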